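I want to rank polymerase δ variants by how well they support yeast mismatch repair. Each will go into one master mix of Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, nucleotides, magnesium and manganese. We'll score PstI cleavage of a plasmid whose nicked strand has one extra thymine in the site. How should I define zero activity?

Most people would fret about uneven accessory proteins, but your master mix takes care of that. Look instead at the assumption that one band position means one kind of molecule. When different species migrate together, the one you were seeking is credited with them all. Microbiologists can miss an entire circular plasmid because, once opened, it runs on top of a linear plasmid of similar length.

Your repair bands will include some DNA that no polymerase has touched, so a dead variant could seem partly functional. PstI nicks the insertion-free strand even at an unrepaired site. Where Mlh1-Pms1 has cut the other strand within about five nucleotides, the molecule usually falls into the same fragments as repaired DNA.

Define zero with the full master mix plus polymerase storage buffer. It must retain Msh2-Msh6, Mlh1-Pms1, PCNA and RFC, so that nicking continues. After digesting with PstI and a linearizing enzyme, calculate 100 × fragments / (fragments + full-length linear DNA), subtract this blank, and show the raw values too. The correction is approximate, so don't rank variants on tiny remainders.

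Avoid subtracting a tube without Msh2-Msh6, where increased strand displacement can restore the site and set your zero too high. To establish that a variant's repair depends on the mispair, substitute Msh2-Msh6(F337A), which is defective in mispair binding but still suppresses displacement.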